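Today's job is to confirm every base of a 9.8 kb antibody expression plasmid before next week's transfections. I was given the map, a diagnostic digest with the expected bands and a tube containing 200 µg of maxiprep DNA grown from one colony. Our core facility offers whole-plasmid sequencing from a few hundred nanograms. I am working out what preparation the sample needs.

If I had only a trace of plasmid, I would need PCR, and outward primers would mask about 50 bases. That is when an inward pair spanning about 130 bp helps, since PrimeSTAR GXL also gives the full circle with internal primer sites. But I have 200 µg of purified DNA, so I need no plasmid-specific primers and nothing will be masked. I will dilute an aliquot to the core's specification, submit it directly and compare the consensus with the map, checking any doubtful positions by Sanger sequencing.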